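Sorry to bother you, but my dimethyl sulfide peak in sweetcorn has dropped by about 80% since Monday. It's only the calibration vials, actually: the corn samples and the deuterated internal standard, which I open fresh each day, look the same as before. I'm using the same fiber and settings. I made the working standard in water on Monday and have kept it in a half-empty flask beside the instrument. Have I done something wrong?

Your working standard has almost certainly lost its dimethyl sulfide to the air, which is common and easily fixed. It boils at about 37 °C and readily leaves water, so it collects in the flask's headspace and escapes whenever you open it, especially beside a warm instrument. Your steady corn and internal standard peaks show that the fiber and GC-MS are fine.

To confirm, make a fresh standard and run it beside the old one at the same nominal concentration, two vials each. The fresh one should restore Monday's ratio to the internal standard. If it is also low, your stock has probably suffered too, so remake that from neat material or a new ampoule.

For the stock, nearly fill a 10 mL volumetric flask with methanol and weigh it. In a fume hood, add about 12 µL of chilled dimethyl sulfide below the surface with a gastight syringe, stopper, reweigh and make up to volume. That gives roughly 1 mg/mL, with the exact value from the weight. Divide it among small, nearly full vials with PTFE-lined caps and store them at -20 °C in a freezer suitable for flammables.

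Make aqueous dilutions fresh each day in cold water, spike below the liquid surface, and cap each vial immediately. Keep the methanol low and equal in every vial, ideally 0.1% or less, since it can affect uptake on the fiber. A separately prepared midrange check at the start and end of each batch will catch drift, and I'd investigate anything beyond about 15%.

Do revisit any results calculated from the aging standard, because they will be too high, by about fivefold for an 80% loss. You probably won't need to rerun the corn. If the fresh curve agrees with Monday's and you added the same amount of internal standard throughout, just recalculate from the saved peak ratios and note the correction.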